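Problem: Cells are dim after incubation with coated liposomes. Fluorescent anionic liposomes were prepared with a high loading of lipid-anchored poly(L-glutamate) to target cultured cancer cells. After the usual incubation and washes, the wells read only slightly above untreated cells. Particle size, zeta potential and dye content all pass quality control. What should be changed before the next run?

Suspect the coating, which can block binding that bare liposomes already achieve, even at similar charge. Expect roughly tenfold less association with densely end-grafted poly(L-glutamate), but tenfold more when it is adsorbed over poly(L-arginine). These estimates rest on one ovarian cancer line. Other grafts can help, as anchored hyaluronan can in CD44-rich liver cancer cells, so test every polymer and attachment beside bare liposomes in your cells. At equal, nonsaturating doses, subtract autofluorescence, correct for brightness and divide coated by bare signal. If the ratio is low, pilot the usual dose divided by that ratio, or try layering.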